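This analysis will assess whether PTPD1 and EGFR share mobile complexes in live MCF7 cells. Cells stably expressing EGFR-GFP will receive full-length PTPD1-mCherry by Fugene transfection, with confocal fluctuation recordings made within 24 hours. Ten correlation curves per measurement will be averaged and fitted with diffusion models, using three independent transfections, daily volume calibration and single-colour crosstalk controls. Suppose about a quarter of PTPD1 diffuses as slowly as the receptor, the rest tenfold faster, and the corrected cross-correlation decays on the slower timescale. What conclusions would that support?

Cross-correlation was developed for molecules diffusing independently in solution, and it relies on a steady signal from particles that leave the focus before bleaching. Your fast PTPD1 pool fits that well. Membrane EGFR is slower, so bleaching or membrane movement could correlate the channels. However, those usually produce drifting traces and long tails, whereas your cross-correlation decays with the receptor's diffusion time, which favours real co-diffusion.

In solution, moving together also implies binding, while in cells two proteins can share a vesicle. For vesicles to dominate, you would generally expect bright coincident bursts in the traces. Nothing you describe suggests that, although small shared carriers remain within what this method calls a complex.

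I also considered whether mCherry creates the slow pool. Tenfold slowing by aggregation alone would take roughly a thousandfold increase in mass, which is unlikely for this largely monomeric tag within 24 hours. Sticking to unrelated structures could slow PTPD1, but would not make it fluctuate together with EGFR after crosstalk correction.

Your result would support a subpopulation of PTPD1 travelling in mobile assemblies with EGFR, while most diffuses rapidly, presumably in the cytosol. The cross-correlation is the key evidence, since matching speeds alone would not show association. The slow quarter need not all be receptor-bound, so estimate that share from the cross amplitude divided by the green amplitude, allowing for volume overlap and unlabelled receptor. The result would not establish direct binding or dephosphorylation of EGFR.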